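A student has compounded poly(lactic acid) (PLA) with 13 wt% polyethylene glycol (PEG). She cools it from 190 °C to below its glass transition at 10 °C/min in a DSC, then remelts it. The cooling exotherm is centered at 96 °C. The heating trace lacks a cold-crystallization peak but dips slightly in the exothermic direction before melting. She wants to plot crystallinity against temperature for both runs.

A gram of PLA crystals takes different amounts of heat to melt depending on its form and temperature. In J/g, with T in °C,

Δhα = 45.7 + 0.74T − 0.0011T²

Δhα′ = 20.9 + 0.74T − 0.0011T².

The instrument senses only the combined heat. To recover it, express each run as specific heat, subtract the liquid blend's heat capacity and integrate from the melt to T. Divide by the real PLA mass fraction, remembering that PEG can seep out at this loading. The result obeys

H = XαΔhα + Xα′Δhα′.

Solving requires knowing which fraction changes in each interval. It is tempting to put Xα = 0, because neat PLA gives α′ below 100 °C and the dip signals α′ converting. But PEG lowers the range where α forms, while slow, peakless growth during heating can provide enough α′ to explain the dip. Near 96 °C the two enthalpies have a ratio of about 1.3, and the cooling result would be too large by that factor.

With roughly 10–17% PEG and no cold-crystallization peak, solve in three intervals instead.

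1. During cooling, assume Xα′ = 0, which gives Xα = H/Δhα. Keep the maximum, as the apparent fall afterward is ascribed to rigid amorphous material.
2. During reheating, hold Xα at that value. Rearranging gives Xα′ = (H − XαΔhα)/Δhα′, and the plotted total is Xα + Xα′.
3. Beyond the dip, α′ has converted, so the total is again H/Δhα.

Both runs share one state just above the glass transition, so their H values must match there. The dip offers another check, since conversion in neat PLA releases around 0.1 J/g per percentage point of α′.

At 13% PEG these assignments are inferences, which diffraction after cooling and during heating can verify. The caption should state them along with the enthalpy equations, because alternative calibrations yield higher values.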